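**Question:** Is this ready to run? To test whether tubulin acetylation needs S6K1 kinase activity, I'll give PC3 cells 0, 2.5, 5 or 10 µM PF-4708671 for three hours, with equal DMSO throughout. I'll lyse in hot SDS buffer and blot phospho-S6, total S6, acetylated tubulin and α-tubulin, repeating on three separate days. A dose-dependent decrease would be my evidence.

**Best answer:** Most people would ask how you'll know that the inhibitor worked, but phospho-S6 takes care of that.

What's missing is any measurement of what should stay normal. Knocking out one activity often drags down others that use the same components, and the combined damage makes that activity look indispensable. Zymomonas bacteria without the catalytic part of ATP synthase are also bad at making ATP by unrelated routes, for unknown reasons, so using them as a blank can flatter the synthase.

Your design could flatter catalysis. You should get your decrease, but a second change in S6K1 would track the dose just as neatly.

And there is one. PF-4708671 stops catalysis while building up Thr389 phosphorylation, a different state from stress, which reduces both. Dephosphorylated, cytoplasmic S6K1 possibly supports acetylation without acting as a kinase, in which case the drug removes that function too. This model is unproven, but your experiment can't exclude it.

Add phospho-Thr389 and total S6K1 blots, plus a separate stress condition, and don't read rising Thr389 as failed inhibition. Repeat the top dose in S6K1-depleted cells to look for off-target action. Hold the claim about activity until you have compared rescue by wild-type, kinase-dead, non-phosphorylatable and phosphomimetic protein.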